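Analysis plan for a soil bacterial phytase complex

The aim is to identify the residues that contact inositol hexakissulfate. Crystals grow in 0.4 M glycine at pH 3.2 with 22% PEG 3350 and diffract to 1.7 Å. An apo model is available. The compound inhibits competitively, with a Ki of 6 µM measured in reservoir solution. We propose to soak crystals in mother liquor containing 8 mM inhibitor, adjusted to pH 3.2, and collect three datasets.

Soaking will proceed in mother liquor as proposed. Charged analogues need a different soaking pH when crystals grow where inhibition is weak, which can happen even if the substrate binds there. Here, Ki was determined in the growth solution and is over a thousandfold below the ligand concentration. Estimated occupancy, [L]/([L] + Ki), exceeds 99%, leaving ample margin for some weakening by the lattice. We will cryoprotect in the same solution with glycerol added, maintaining 8 mM inhibitor, refine from the apo model, and assign contacts once omit maps show the whole ligand.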